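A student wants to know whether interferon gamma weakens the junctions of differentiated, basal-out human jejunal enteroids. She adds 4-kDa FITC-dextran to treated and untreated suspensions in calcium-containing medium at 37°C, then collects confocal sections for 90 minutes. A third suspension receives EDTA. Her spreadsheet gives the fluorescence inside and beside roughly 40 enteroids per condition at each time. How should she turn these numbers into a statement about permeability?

Begin with the routes by which a probe reaches a lumen. Let L be its luminal concentration, B its bath concentration, V the luminal volume, A the epithelial area and P the paracellular permeability. If cells also pump it inward at a rate J, then at constant volume:

V × dL/dt = PA(B − L) + J.

Within the detector's linear range, background-subtracted fluorescence tracks concentration. The lumen-to-bath ratio R therefore estimates L/B. For a constant bath, with k = PA/V:

dR/dt = k(1 − R) + J/(VB).

At steady state, R = 1 + J/(PAB). Whenever pumping matters, tighter junctions give a brighter lumen. This can happen with Lucifer yellow in differentiated basal-out enteroids, probably through apical BCRP, and it calls for preloading, measuring retention and confirming release with EDTA. That behavior rests on thin evidence and varies between laboratories, so anyone using that dye should check whether untreated lumens load.

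The student's probe, however, is 4-kDa dextran, which BCRP does not carry. Setting J to zero and starting with an empty lumen gives:

R(t) = 1 − exp(−kt).

Brightness now rises with permeability, so the usual exclusion analysis follows.

1. Count small, round, thin-walled enteroids separately, because they may not have formed a mature barrier.
2. Subtract dye-free background and calculate R for each remaining enteroid at each time.
3. Check that untreated lumens remain dark and that EDTA drives R toward one.
4. Choose a threshold separating those controls at a common time, and classify lumens above it as leaky.
5. Compare the leaky fraction with and without interferon gamma, using enteroids of similar size because k depends on A/V.

A higher fraction after treatment indicates a weaker barrier. An unchanged fraction leaves open the possibility of defects too small to admit this dextran.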